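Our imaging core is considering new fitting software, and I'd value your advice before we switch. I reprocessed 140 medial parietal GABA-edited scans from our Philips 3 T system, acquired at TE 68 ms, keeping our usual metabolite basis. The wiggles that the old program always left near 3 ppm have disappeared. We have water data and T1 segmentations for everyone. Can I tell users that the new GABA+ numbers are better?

Find out where the wiggles went before announcing anything. When macromolecules aren't modelled, an overly broad GABA curve can hide them along with an extraneous 3.2 ppm peak, making fits prettier and individual estimates poorer.

Display each program's cohort-average components. Treat GABA reaching over 3.2 ppm, or baseline rising into 3.0 ppm, as a fault. Then calculate Spearman correlations between grey matter fraction and water-referenced GABA+, uncorrected for tissue, removing bivariate outliers. Bootstrap the difference. GABA+ should increase with grey matter, so keep the old software if the new one tracks it clearly worse.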